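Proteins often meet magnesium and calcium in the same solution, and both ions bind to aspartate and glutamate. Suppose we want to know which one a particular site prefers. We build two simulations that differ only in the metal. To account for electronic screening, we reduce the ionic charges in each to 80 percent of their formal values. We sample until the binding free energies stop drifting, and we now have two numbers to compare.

Treating the ions identically feels fair, but their errors need not cancel. Quantum calculations suggest that calcium holds on to more of its charge among oxygen ligands than magnesium does. A factor that works for magnesium can thus leave calcium too weakly attached. At one carboxylate, you can get about 3 kJ/mol of magnesium preference from the parameters alone.

The remedy is to give each ion its own calibration on acetate, our stand-in for the side chain. Start magnesium at 0.80 and calcium at 0.85. Scale the acetate by the same factor as its ion, and keep the box neutral. Sample both the ion's approach and its loss of water, convert to standard binding free energies, and adjust each factor until you reach the experimental range.

Only then should you return to the protein. Show its selectivity next to acetate's, and ask whether it is clearly larger. Remember that 0.85 is an acetate fit, unvalidated against protein affinities. Recheck it whenever you change water or ion models, and regard small preferences as unsettled.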